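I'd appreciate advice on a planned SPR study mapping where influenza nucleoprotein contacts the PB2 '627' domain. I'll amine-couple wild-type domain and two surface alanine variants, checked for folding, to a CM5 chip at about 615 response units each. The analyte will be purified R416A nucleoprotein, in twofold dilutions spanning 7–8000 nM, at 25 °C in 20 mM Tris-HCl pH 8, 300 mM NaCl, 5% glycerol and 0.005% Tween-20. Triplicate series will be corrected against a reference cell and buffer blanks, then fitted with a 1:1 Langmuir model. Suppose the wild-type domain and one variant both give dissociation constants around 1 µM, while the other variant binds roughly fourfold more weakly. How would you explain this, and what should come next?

If this result later proved wrong despite good controls, I would first wonder about R416A, since every measurement shares it. The substitution disrupts the tail-loop interaction that oligomerises nucleoprotein, leaving the folded body largely intact. It could shift the absolute affinity, but all three surfaces see the same analyte, so a false ranking would require it to alter the very contact being probed. That seems unlikely, and oligomeric wild type would introduce avidity and undermine the 1:1 fit.

I would next look at saturation. A 4 µM interaction reaches only about two-thirds occupancy at 8 µM, compared with nearly 90% at 1 µM. That makes the weaker constant less precise, but is unlikely to invent a fourfold shift. Partial inactivation during coupling would mainly reduce capacity.

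My reading is that the residue changed in the weaker variant contributes modestly, about 0.8 kcal/mol, probably at or near the interface. The other side chain contributes little under these conditions, although it could still lie nearby. Next I would confirm the shift in solution by calorimetry or thermophoresis, scan neighbouring surface residues, and use NMR or crosslinking to locate the contact, reporting the affinities as those of monomeric R416A nucleoprotein.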